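How much can be hidden by the difference between most and all?

Mice stripped of nearly all their neutrophils still break down an oxidation-sensitive implant at almost the usual rate. Yet disabling oxidant production in these and related immune cells virtually halts breakdown. Possibly the few remaining neutrophils suffice. In general, a tool that reaches most of a population cannot be assumed to speak for the rest.

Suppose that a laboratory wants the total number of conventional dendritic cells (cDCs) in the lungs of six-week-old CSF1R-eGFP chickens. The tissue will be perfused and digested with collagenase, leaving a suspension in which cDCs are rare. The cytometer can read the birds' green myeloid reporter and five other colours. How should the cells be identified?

The convenient way to find rare cells is to start from a built-in label. Doing so makes the label's reach the limit of the count, and unlabelled members vanish without any sign of trouble.

Here the reporter stands where neutrophil depletion stood, and non-green cDCs would be the overlooked remainder. The resemblance is one of logic only, but it warns that the lung could appear poorer in cDCs than it is.

In the spleens of young birds of this line, about 20% of cDCs are eGFP-negative or low, despite undiminished surface CSF1R. The cause is unknown, and a similar gap in lung is only a suspicion. To settle it, plot FLT3 against XCR1 on all live CD45-positive singlets and look for the FLT3-high XCR1-positive cluster. Set the XCR1 boundary with a fluorescence-minus-one control. Validate the cluster in lung by checking that it is MHCII-high and negative for KUL01, CD3 and Bu-1. Count the whole validated cluster, and then record each bird's green fraction.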